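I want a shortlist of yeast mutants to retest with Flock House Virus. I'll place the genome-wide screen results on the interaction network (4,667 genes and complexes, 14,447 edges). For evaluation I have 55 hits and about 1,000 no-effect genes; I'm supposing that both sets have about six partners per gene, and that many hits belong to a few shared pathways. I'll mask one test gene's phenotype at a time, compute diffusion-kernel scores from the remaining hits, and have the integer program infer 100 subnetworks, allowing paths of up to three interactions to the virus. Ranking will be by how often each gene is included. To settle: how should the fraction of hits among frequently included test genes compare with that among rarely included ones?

If I imagine getting a convincing ranking and then a useless shortlist, my first suspect is connectivity. Diffusion scores and short paths both favour hubs, so if hits were simply better connected, I could recover them without using any real information from the screen. Masking wouldn't expose that, because a masked gene keeps its edges. But I'm supposing about six partners per gene in both sets, matching the network average of about 6.2. To generate a severalfold enrichment, topology would need to favour hits strongly despite that match. Equal means could conceal a few hubs or differences in centrality, but I have no reason to expect anything so large. Hubs among the no-effect genes would mainly dilute the top of my list.

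My second suspect is leakage of the hidden label. That would happen if the test gene still seeded its own diffusion score or remained a hit that the program had to connect. Here I mask its phenotype and compute scores from the remaining hits before inference, so that route is closed.

What remains is the signal I want. When I mask a hit in a shared pathway, its fellow hits still give it a high score, and it often lies on their short paths to the virus. A typical no-effect gene has fewer such neighbours. Isolated hits will be missed, and some no-effect neighbours will be included, which limits the enrichment without reversing it.

I therefore expect a clearly higher fraction of hits among frequently included genes than among rarely included ones. The overall rate is 55 in about 1,055, or 5%, so the frequent group should lie above that, plausibly severalfold as a rough guess, and the rare group somewhat below. Hits may still be a minority at the top, but inclusion frequency is a sensible basis for my retest shortlist.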